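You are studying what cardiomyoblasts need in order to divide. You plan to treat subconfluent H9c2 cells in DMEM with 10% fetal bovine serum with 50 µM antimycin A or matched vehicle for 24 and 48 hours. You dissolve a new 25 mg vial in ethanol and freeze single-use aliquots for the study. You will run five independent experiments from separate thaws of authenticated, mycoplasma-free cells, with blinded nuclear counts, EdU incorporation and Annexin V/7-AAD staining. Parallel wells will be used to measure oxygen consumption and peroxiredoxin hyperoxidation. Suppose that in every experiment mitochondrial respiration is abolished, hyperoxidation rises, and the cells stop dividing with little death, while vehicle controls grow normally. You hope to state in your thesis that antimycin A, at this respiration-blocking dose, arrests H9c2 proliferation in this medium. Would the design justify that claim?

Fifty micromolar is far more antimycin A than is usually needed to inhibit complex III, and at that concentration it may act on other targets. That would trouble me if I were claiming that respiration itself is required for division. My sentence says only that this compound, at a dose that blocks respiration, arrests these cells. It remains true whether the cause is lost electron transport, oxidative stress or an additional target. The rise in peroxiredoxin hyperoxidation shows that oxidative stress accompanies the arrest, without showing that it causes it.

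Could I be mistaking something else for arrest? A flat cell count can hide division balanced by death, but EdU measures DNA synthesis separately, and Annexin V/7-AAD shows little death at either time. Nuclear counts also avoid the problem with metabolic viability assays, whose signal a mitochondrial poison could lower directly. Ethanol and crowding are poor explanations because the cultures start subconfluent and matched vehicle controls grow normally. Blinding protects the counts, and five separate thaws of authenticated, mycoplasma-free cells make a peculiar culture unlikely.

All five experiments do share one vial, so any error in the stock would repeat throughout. Would any of my measurements expose a peculiar batch? Lost oxygen consumption and increased hyperoxidation are expected from any vial containing enough active inhibitor, whatever accompanies it. Antimycin is purified from bacterial cultures as a mixture whose composition can vary, and a dose so far above that needed for complex III could bring minor components into their active range. My wording allows for another target of antimycin, but it would be wrong if the arrest belonged only to this batch.

I could not predict from those facts whether batches really differ enough. Limited experimental evidence in these cells indicates that they can, with some lots at 50 µM leaving growth nearly normal and another stopping it. Nobody has established how often this happens or why.

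I would not make the claim from this design. Before the full study, I will compare my vial with two other lots, including one from another supplier, alongside vehicle in the same serum. Each will get nuclear counts, EdU and confirmation that respiration is blocked, with its results shown separately. The general statement goes into my thesis only if the lots agree.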